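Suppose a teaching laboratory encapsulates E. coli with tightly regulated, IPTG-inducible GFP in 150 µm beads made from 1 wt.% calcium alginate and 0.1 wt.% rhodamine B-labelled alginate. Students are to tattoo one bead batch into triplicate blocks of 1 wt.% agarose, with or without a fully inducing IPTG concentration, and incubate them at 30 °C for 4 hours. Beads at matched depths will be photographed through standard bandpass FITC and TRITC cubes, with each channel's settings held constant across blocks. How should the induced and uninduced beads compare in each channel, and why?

Calcium alginate traps bacteria while letting small molecules through, so IPTG from the surrounding agarose reaches the cells within minutes. Four hours at 30 °C is then ample for GFP to be made and mature. The rhodamine is attached to the polymer and marks each bead regardless of what its cells are doing.

Could rhodamine also appear in the green channel? A bandpass FITC cube excites at roughly 480 nm and collects at roughly 510 to 550 nm, whereas rhodamine B absorbs best near 555 nm and emits near 580 nm. It is weakly excited and its emission is mostly blocked. Any residue is also the same in both groups, because they share one bead batch, depth and exposure, so it cannot mimic induction and is too faint to hide full expression.

In the TRITC channel, induced and uninduced beads should look about equally bright. In the FITC channel, induced beads should show clear green fluorescence from cells or microcolonies, while uninduced beads stay near background because the promoter remains repressed.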